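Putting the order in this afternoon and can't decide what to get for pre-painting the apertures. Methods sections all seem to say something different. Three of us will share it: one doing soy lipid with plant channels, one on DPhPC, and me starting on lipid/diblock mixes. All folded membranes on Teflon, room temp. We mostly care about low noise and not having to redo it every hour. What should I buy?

Buy n-hexadecane (99% or better, 25 to 100 mL) and HPLC-grade n-pentane. Hexadecane in pentane is the standard pretreatment for folded membranes and a sensible start for all three of you. Little of it stays in a lipid bilayer, and a good coating usually lasts through several hours of refolding.

Make up 1% by volume, apply 1 to 2 µL to each side of a clean, dry aperture and wait five minutes before adding buffer. Published recipes run up to about 10%, so increase it if membranes won't form, and use less if capacitance is low or drifts.

Two extras are worth considering:

1. Squalene is the best alternative if the plant channels prove sensitive to residual solvent. It oxidises, so buy a small bottle and store it cold and dark.
2. Hexane can replace pentane in a warm lab, as it is easier to pipette, though more toxic.

I'd skip decane, which thickens membranes, and silicone oil, which is hard to clean off shared equipment. Hexadecane/silicone blends are fine for plain DPhPC, but can make its hybrids with short PBD-PEO leak. Other diblocks may behave differently, and your mixes are the least predictable of the three, so check blanks for leak before adding protein.

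Add a glass syringe and PTFE-lined vials to the order, and keep separate vials and films, since polymer carries over. Hexadecane freezes at about 18 °C, so suspect a cold room if everyone's membranes fail on the same morning.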